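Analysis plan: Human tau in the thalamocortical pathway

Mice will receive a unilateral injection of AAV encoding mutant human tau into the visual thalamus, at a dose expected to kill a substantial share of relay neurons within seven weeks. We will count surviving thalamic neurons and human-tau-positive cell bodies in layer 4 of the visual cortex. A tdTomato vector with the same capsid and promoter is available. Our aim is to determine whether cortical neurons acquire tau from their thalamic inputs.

The deciding comparison will be tdTomato vector plus the toxic tau dose versus tdTomato alone, at equal total particles and survival time. AAV freed from degenerating terminals could transduce cortical neurons and mimic tau transfer. A negative result with tdTomato alone will carry no weight against this at any dose, since that projection remains intact.

Additional groups will receive tau alone at toxic and subtoxic doses. Survival will be calculated as 100 × injected-side count ÷ uninjected-side count, and terminal loss will be assessed with a thalamocortical marker.

Cortical tdTomato restricted to animals with degeneration will be classified as nonspecific spread, with vector release suspected. Cortical tau without tdTomato, given confirmed degeneration and sensitive detection, will count toward protein transfer.

Because evidence for release is limited and reporter protein might itself leak, we will assay transgene RNA in situ and vector genomes in isolated layer 4 neurons. Bulk cortex is unsuitable because it contains thalamic axons. Tau without either nucleic acid will support transfer. If these controls are incomplete, we will report the route as unresolved.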